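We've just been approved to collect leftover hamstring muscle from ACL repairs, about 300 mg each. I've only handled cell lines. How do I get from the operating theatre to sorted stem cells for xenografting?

I'd use a collagenase and trypsin digest, then sort CD56/CD29 double positives. Expect thousands of cells, with considerable donor variation, and practise on two samples before booking mice.

Digestion activates the stress kinases p38 and JNK, which can reduce survival and engraftment, so I'd add 10 µM SB202190 and 2.5 µM SP600125 from mincing through sorting (one-tenth strength for transport and washes). The benefit is less certain in human cells than mouse, so split your practice samples and compare viable yield against DMSO alone.

1. Confirm that consent and animal approvals cover xenografting, and work at containment level 2.
2. Have theatre staff put the muscle into cold DMEM with 30% FBS and antibiotics, never formalin. Same-day processing is best, but overnight at 4°C works.
3. Remove tendon and fat, weigh, and mince to a paste.
4. Digest in 10 ml of 1 mg/ml collagenase XI at 37°C, shaking and triturating. Try 40 minutes, moving released cells to ice and replacing the enzyme halfway. Extend to 60 to 70 if yield is poor.
5. Wash, treat the remaining fragments with 0.25% trypsin for 12 to 15 minutes, and quench with serum.
6. Pool, filter at 40 µm, spin at 400 g for five minutes, and lyse red cells.
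7. Stain for 30 minutes on ice, including fluorescence-minus-one controls.
8. Using a 100 µm nozzle, sort live singlets negative for CD31, CD34 and CD45 and positive for CD56 and CD29 into serum-containing medium.
9. Inject 2,000 to 5,000 cells with 0.5% bupivacaine into the tibialis anterior of anaesthetised NSG mice, usually after local irradiation.

Transplant the same day, because culture reduces engraftment. Check a spare aliquot for PAX7, then assess grafts at five weeks with human-specific spectrin and lamin A/C antibodies.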